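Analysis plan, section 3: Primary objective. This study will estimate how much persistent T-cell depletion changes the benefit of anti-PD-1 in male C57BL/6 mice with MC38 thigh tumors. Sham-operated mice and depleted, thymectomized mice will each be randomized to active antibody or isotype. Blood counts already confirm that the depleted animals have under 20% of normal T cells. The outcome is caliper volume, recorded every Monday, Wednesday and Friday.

The conventional comparison would treat at first palpation, but such tumors can respond despite severe depletion. Because larger tumors respond inconsistently across laboratories, we will first pilot anti-PD-1 alone in both hosts at several sizes, including 100–200 mm³. If none separates them, all arms will receive 12 Gy locally and intraperitoneal cisplatin (4 mg/kg) at 100–150 mm³, two days before antibody begins. This can expose a benefit confined to shams, although evidence is limited and investigators must verify it locally. A mixed model of log volume will test host × treatment × time. All settings will be reported.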